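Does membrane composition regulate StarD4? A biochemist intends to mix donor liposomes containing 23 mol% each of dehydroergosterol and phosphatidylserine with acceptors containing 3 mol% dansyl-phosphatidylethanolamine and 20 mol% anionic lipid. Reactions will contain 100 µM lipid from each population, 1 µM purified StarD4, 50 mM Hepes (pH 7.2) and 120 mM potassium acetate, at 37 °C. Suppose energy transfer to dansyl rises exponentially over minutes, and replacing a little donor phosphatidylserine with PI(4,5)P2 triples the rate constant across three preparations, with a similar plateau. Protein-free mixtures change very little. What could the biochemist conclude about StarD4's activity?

StarD4 transfers sterol between these liposomes, and donor PI(4,5)P2 makes it about three times faster, so membrane composition does regulate its activity in vitro.

Energy transfer rises as dehydroergosterol reaches the dansyl-labelled membranes, and the protein-free mixtures show that spontaneous exchange contributes little. Fusion could also unite the probes, but both populations are anionic and repel each other, no divalent cations are present to bridge them, and StarD4 is a soluble carrier with a sterol pocket and no fusion machinery. Fusion is therefore an unlikely explanation. The higher rate constant with a similar plateau means that about the same sterol distribution is reached sooner, as expected of faster catalysis.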